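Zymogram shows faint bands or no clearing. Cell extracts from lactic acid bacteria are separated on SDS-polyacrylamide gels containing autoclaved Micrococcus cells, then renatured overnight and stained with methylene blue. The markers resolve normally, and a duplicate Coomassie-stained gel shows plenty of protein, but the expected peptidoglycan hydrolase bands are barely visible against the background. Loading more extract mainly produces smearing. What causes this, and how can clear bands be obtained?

The likeliest cause is poor renaturation, usually from residual SDS or an unsuitable buffer. Coomassie staining shows that protein is present, but says nothing about activity. Work through these in order:

1. Improve SDS removal. Use a 0.75 mm gel, wash in water for 15 minutes three times, then shake in 200 mL of 25 mM Tris-HCl, pH 7, with 1% Triton X-100 at 30 to 37°C. Change the buffer once and allow 16 to 48 hours. Try gel strips in phosphate at pH 6 too, since many of these enzymes prefer mild acidity.

2. Recover the wall-bound enzymes. Autolysins are often discarded with the debris when lysates are cleared, so extra extract mostly adds irrelevant protein. Resuspend exponential-phase cells or the wall pellet directly in SDS sample buffer, heat for three minutes at 95°C, spin and load the supernatant. Compare a portion warmed only to 37°C without reducing agent, as some enzymes recover poorly from boiling.

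3. Improve the contrast. Use about 0.2% (w/v) evenly dispersed Micrococcus cells. Stain with 0.1% methylene blue in 0.01% KOH for up to two hours, then destain in water. Photograph against black before staining, when clearing is sometimes easier to see.

4. Change the substrate. Some hydrolases act poorly on Micrococcus, so try 0.2 to 0.4% autoclaved, SDS-washed cells of the producing strain.

The quickest diagnostic is one gel carrying about 1 µg of unreduced lysozyme, your current extract, the wall extract and, if available, an SDS extract of Lactococcus lactis MG1363, whose AcmA clears at around 40 to 45 kDa. Failed controls point to renaturation or staining, while working controls point to extraction or substrate. Stain a duplicate without renaturing, because some proteins exclude dye and mimic clearing.

If bands remain faint, spot a native, dialysed LiCl extract onto agar containing the substrate cells. Clearing there suggests that your enzyme is active but does not refold after SDS.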